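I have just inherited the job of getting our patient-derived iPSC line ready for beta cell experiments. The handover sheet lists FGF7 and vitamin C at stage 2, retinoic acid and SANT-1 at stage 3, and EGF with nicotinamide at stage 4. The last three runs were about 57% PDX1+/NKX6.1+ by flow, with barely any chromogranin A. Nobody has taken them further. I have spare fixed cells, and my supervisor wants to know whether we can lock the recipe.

I see no BMP inhibitor on that sheet, so I need to look inside the 57%. Those very cells could be expressing intestinal genes, and such cultures can give next to no C-peptide. The low chromogranin does not tell me they are waiting to differentiate.

First I'll stain the spare cells for CDX2, PDX1 and NKX6.1 together, gating against definitive endoderm. The number I want is triple-positives over all double-positives. Overall CDX2 would mix in NKX6.1-negative cells, which worry me much less.

If that fraction is large, I'll add Noggin at 50 ng/mL from the start of stage 2 to the end of stage 4. The evidence covers few lines, and early Noggin might shrink my progenitor pool, so I'll watch that too.

Could I save money with LDN193189 in stage 2 only? It could give equally attractive plots with no endocrine gain. That means losing CDX2 cannot be my finish line.

I'll induce the old and revised cultures side by side, check NEUROD1 and NKX2.2 after roughly three days, and lock nothing until I have C-peptide+/NKX6.1+ counts.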